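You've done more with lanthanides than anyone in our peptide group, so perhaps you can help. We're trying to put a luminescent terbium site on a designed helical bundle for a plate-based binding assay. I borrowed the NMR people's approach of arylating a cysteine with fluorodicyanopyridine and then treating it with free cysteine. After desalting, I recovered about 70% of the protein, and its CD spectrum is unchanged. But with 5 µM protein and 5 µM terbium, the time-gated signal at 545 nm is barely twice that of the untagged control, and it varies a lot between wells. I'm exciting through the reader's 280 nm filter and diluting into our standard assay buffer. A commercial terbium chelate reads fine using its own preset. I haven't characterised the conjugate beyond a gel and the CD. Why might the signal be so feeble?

My best bet is that little of the terbium is bound to your tag. This is an open site, so what works at NMR concentrations may be poorly occupied at 5 µM in a competing buffer. The commercial chelate holds its metal far more tightly. I'd check these in order:

- Your buffer may be taking the metal. Phosphate precipitates terbium, which could also explain the scatter, while EDTA, citrate and BSA compete for it. Try 20 mM HEPES with 100 mM NaCl at pH 7, then titrate terbium from 1 to 100 µM against the untagged control.
- The tag may be incomplete, which neither a gel nor CD would reveal. Intact mass should rise by 127 Da after arylation and 335 Da overall. If arylation failed, reduce and desalt just before repeating it. Dilute cysteine or low salt can leave one or both nitriles unreacted even overnight. If condensation stalled, use fresh 0.5 M cysteine with 300 mM NaCl for about 30 minutes, adjusted to pH 7.5 after dissolving, then recheck the mass.
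- The optics may be wrong, since the commercial preset probably excites at a longer wavelength. Check that the reader delivers 280 nm in time-resolved mode, and scan the excitation on a fluorimeter if you can. Read from the top without a lid, starting with a 50 µs delay and a 1 ms window.
- The complex may simply be dim. Coordinated water quenches terbium, and a good NMR tag isn't necessarily a good antenna.

The quickest test is one plate with the terbium titration in both buffers, in triplicate, while a sample goes for mass spectrometry. Recovery in HEPES implicates the buffer, whereas a background-subtracted signal that keeps climbing well past one equivalent indicates weak binding.

If fully tagged, saturated protein is still dim, or your assay needs phosphate, put a maleimide version of a sensitised terbium chelate on the same cysteine, starting from untagged protein. I'd go straight to that if the final assay will run at nanomolar concentrations, where this tag is unlikely to keep its metal.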